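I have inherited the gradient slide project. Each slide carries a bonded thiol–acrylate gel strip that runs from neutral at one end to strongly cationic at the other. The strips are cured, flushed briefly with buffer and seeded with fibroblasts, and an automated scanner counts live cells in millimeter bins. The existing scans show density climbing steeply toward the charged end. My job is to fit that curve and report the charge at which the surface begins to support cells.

Cell counts on a briefly washed gel reflect both the network and whatever processing left inside it. Free polymer or solvent probably impedes attachment, with strong charge making up for it. Sharing one strip does not cancel this, because the neutral end suffers most. My curve could be steep even if these fibroblasts need no charge at all.

So I need whole cured strips dialyzed for several days in a large water bath, with fresh water daily. I will try increasing durations until density at the neutral end stops improving. Spare gels will tell me whether stiffness and swelling in PBS have shifted through ester hydrolysis.

The dialyzed slides will get one hour in 70% ethanol. I also need flushed-only slides and flushed slides given ethanol, since disinfection might remove residues too. I will stagger fabrication to seed all three sets together. Every slide gets three sterile PBS washes and one hour in medium at 37°C, in its own dish, with tissue culture plastic seeded in parallel.

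I will scan after a few hours for attachment, then on days 3 and 7 for live density, spread area and circularity, calculated as 4π × area/perimeter². The weakly charged stretch could fill with cells that stay round. An empty dead-cell channel will not show that a strip is clean, because loose cells leave with the washes.

For each treatment, I will divide density at the cationic end by density at the neutral end. I will test the charge-by-purification interaction with a two-way ANOVA on biological replicates, treating position as a repeated measure.

If the neutral end fills in and the ratio nears one, there is no charge threshold to report. Support for this effect is limited and the mechanism is uncertain, so my curve may survive. For now, it describes only flushed strips.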